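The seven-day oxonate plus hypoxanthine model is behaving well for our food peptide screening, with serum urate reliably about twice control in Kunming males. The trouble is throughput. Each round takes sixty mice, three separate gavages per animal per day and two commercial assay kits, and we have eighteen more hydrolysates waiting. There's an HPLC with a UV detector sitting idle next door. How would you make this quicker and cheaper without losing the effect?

I would rank the hydrolysates in vitro, take only the best four or five into mice, and move urate measurement onto the HPLC.

1. Screen for xanthine oxidase inhibition after simulated gastrointestinal digestion. Use about 50 to 100 µM xanthine at pH 7.5, matched peptide concentrations, a digest blank and allopurinol as the positive control. Measure urate by HPLC to avoid peptide background absorbance. This misses effects on excretion, so carry one or two promising noninhibitors forward too.

2. Replace the urate kit. Start with a C18 column that tolerates aqueous eluents, 20 mM potassium phosphate near pH 3 with 2% methanol, 1 mL/min and detection around 285 nm. Precipitate 25 µL of serum with 100 µL of cold 0.4 M perchloric acid, spin and inject 20 µL. Check spike recovery and compare about twenty samples with the kit. Save the second assay for confirmed hits.

3. Combine oxonate and hypoxanthine in one fresh suspension in 0.5% carboxymethylcellulose, at your current doses and about 10 mL/kg. That cuts three gavages to two. Keep the hydrolysate separate, at its usual interval.

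4. Screen at one dose with shared controls. Six normal mice, ten model mice, four on allopurinol and five groups of eight cover five hydrolysates with your usual sixty. Check against your own variance that eight will detect a worthwhile reduction.

5. Pilot a shorter induction. Much of the urate rise follows each day's dose, so take small tail samples on days one, three and seven, including a known active hydrolysate if you have one. If day three gives the same ranking, stop there in future. If the peptides need a week, try seven days of peptide with induction only on the last.

Test the combined gavage in that same pilot, and keep the interval from dosing to bleeding fixed, since drift can easily erase the effect. Reserve the original protocol for dose responses on your best two.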